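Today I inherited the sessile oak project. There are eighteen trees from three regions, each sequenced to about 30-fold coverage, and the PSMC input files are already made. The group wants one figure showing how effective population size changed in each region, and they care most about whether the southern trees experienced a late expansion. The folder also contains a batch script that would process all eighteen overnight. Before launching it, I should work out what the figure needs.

The script gives every tree the same time intervals, which worries me. PSMC can throw one recent interval far too high, and that would look just like the expansion we are asking about. I could split the first interval throughout, but splitting creates false peaks as well as removing them. I might repair one oak and spoil its neighbor, so I have to decide tree by tree.

First, I will run each tree with `-p "4+25*2+4+6"`, `-p "2+2+25*2+4+6"` and `-p "1+1+1+1+25*2+4+6"`, with everything else fixed. That makes 54 runs. I cannot save time by dropping the unsplit one, since the other two could agree on a peak that splitting itself produced.

Next, I will overlay each tree's curves and divide each suspicious interval's size by that of its taller neighbor. Any lone peak missing from another run is a probable artifact. I have no validated threshold, so I will simply take the run whose worst spike is smallest, or the unsplit run if all look clean. Broad humps do not count against a run, and our hopes for the south get no vote.

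Then I will check that the deep past matches across patterns and that trees from one region have similar selected curves. Each tree gets bootstrapped under its own pattern. If a lone peak survives all three, I will mark that period unresolved. Only a lasting feature several intervals wide deserves a discussion of growth, structure or admixture. Adjusting our uncertain generation time or mutation rate would merely rescale the axes.

Finally, the figure will show the selected curves, with my rule and each tree's pattern stated and the other runs in a supplement. Any southern difference must also appear when the trees share a pattern.

The support for this approach comes from one mammal, and smoothness does not prove accuracy, so I will compare the younger portion with SMC++. I will not interpret roughly the last thousand generations of the PSMC curves.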